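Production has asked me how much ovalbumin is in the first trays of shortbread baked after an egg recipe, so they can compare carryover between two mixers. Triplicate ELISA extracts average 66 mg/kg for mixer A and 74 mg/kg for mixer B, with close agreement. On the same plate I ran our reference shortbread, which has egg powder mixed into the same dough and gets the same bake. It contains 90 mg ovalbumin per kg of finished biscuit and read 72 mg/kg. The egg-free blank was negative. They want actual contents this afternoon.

The kit's standards were never baked in shortbread, so these readings need a recovery correction. Can I use one factor?

That goes wrong when the reference is far more concentrated than the sample. Recovery from baked food can fall with concentration, so a factor obtained near 100 mg/kg may report only about half of what is present at a few mg/kg, however well the replicates agree. For trace samples I would need references baked at levels around the one being judged.

Here, though, the samples read 66 and 74 and the reference reads 72. They share a dough, a bake and essentially a concentration. I already have recovery measured at the level I need, so there is no reason to bake anything more.

Recovery is 72/90 = 0.80. Mixer A gives 66/0.80, or about 83 mg/kg, and mixer B gives 74/0.80, or about 93 mg/kg. I'll report those with the raw readings, the factor and our usual uncertainty, which production should consider before calling the mixers different.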